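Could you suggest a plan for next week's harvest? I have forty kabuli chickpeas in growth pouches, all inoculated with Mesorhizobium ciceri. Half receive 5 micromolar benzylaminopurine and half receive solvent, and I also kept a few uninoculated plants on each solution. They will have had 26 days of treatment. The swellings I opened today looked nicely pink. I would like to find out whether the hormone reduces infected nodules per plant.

Plan to section them, including the pink ones. Benzylaminopurine can give chickpea pseudonodules with pink centres and peripheral vasculature but no rhizobia, so counting by colour could conceal a reduction.

Count every swelling, sample randomly within each plant, and stain central sections with 0.05% toluidine blue at pH 4.4. Accept infection only where large central cells have dark purple contents, ignoring walls. Multiply each plant's total by its infected fraction. Evidence for this colouring is limited, so first compare sections from your uninoculated hormone-treated and inoculated solvent-treated plants.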